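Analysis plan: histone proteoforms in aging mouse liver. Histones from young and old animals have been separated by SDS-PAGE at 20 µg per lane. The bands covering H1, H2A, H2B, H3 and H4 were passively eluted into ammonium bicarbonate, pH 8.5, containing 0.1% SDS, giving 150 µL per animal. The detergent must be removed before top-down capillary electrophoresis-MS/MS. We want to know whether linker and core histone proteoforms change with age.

The eluates are basic, and that determines the cleanup. Acetone precipitation, the customary way to remove SDS, can leave H1 undetectable in such samples and create satellites spaced by +98 Da that resemble proteoforms. Base probably promotes condensation of acetone into products that react with protein. Neither ice nor a short incubation reliably prevents this. We will therefore precipitate with about 25% trichloroacetic acid (TCA), which retains H1 and gives a pellet that redissolves.

1. We will add 50 µL of 100% (w/v) TCA dropwise to each 150 µL eluate and invert to mix.
2. After 30 minutes on ice, we will spin at 10,000 × g for 10 minutes at 4 °C and carefully remove the liquid.
3. We will wash twice with 500 µL of ice-cold acetone, spinning each time at 16,000 × g for 5 minutes at 4 °C. Brief washes should carry less risk because the pellet is acidic.
4. We will air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water, and dry in a vacuum concentrator.
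5. Only when the acetone is gone will we redissolve in 50 mM ammonium acetate, pH 9, using a volume suited to the protein amount.

Evidence for this choice is limited, so a standard containing all five histones will go through the procedure first. We will compare input, eluate and redissolved pellet band by band on a gel to separate extraction losses from cleanup losses, allowing for an overall loss of up to about half. Spectra must retain H1 and show no +98 Da series beyond any in the unprocessed standard.

Because TCA favors the larger H1, we will watch H4 closely and correct ratios between histone families for recovery before comparing ages. Much smaller loads or higher SDS concentrations will require a fresh recovery check.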